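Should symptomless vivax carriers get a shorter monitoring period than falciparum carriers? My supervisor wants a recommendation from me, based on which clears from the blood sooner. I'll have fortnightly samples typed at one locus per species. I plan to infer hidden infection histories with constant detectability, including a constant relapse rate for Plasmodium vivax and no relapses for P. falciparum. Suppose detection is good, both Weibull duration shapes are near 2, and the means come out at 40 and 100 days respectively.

The standard move is to compare credible intervals and declare vivax faster, but the model itself could create that gap. In single-locus simulations it consistently shortens vivax duration and time to relapse, whereas the relapse-free version recovers falciparum duration when detection is good and the shape isn't small. I can therefore keep the 100 days.

For vivax, I'll build a few cohorts with true means of 40 and about 120 days, using our visits, detectability and fitted shape. I'll refit with unaltered priors and compare duration and time to relapse with the inputs. The 120-day case matters most, since it asks whether a species that really lasts longer could appear to clear sooner. Getting 40 again after removing relapses wouldn't reassure me, as both fits might be short.

If both scenarios are recovered, I'll base the recommendation on the usual comparison. Large errors both ways would leave vivax duration poorly identified, while short refits would make 40 days only a probable lower bound. In either of those cases, I'll advise against shortening the monitoring period.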